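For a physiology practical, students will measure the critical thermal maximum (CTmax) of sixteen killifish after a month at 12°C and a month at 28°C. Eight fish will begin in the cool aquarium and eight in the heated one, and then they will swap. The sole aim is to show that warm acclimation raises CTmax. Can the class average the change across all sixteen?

Let cold-first fish score C when cold and W when warm, so their rise is R = W − C. Warm-first fish score approximately W when warm but C + g when cold, with g near 1°C. Their rise is R − g, making the pooled mean R − g/2.

That offset matters when comparing individuals' plasticity or estimating the rise precisely. This class needs only its sign. Since R is several times g, both orders show a clear increase. Pool all sixteen fish and run the ordinary paired comparison.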